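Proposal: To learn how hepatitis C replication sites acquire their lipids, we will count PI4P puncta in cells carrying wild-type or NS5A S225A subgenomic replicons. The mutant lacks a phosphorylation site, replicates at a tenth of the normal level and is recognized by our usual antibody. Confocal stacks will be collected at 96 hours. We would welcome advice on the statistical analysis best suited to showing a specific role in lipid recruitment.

Review: The proposal counts a product of a process that is itself running slowly. A sluggish system tends to make less of many things, whatever slowed it. Since replication drives PI4P accumulation, you could obtain a highly significant fall and wrongly assign this serine a role in recruitment. Indeed, PI4P abundance can drop in an unrelated weak mutant whose distribution stays normal.

The analysis therefore needs a different reference group. Image two similarly defective domain II mutants alongside S225A, wild type, a phosphomimetic and a polymerase-dead control. Verify at 96 hours that their replication and viral protein are as low as those of S225A. Analyze punctum number and distance from the nucleus separately, per cell and across independent experiments. Any change shared with the matched mutants remains unproven as specific, and redistribution is stronger evidence than a lower count.

Laboratories have had mixed results, so establish how these controls behave in your cells. You may add plasmid expression, but its reported effects on S225A conflict, and either outcome should be confirmed during replication.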